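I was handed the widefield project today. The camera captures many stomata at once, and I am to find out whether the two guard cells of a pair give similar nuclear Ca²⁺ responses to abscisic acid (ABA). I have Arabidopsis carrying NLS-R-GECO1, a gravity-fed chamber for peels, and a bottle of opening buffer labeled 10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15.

What I need most is for both nuclei to be still until the hormone arrives. It is tempting to run everything from that bottle, since so little calcium with so much potassium sounds harmless. Yet 20 µM CaCl₂ can keep guard cell nuclei firing unaided. I could end up comparing partners on activity caused by the bath, and I could not easily filter it out, because ABA peaks are erratic too. Any firing during the baseline would also lift F₀ and shrink that cell's amplitudes.

So I need a second bottle, identical except that the CaCl₂ is left out. I don't need EGTA.

The peels get three hours of light in the original buffer to open. Then I mount one, start flow from the second bottle, and take a frame every ten seconds for five minutes. The others wait in complete buffer, as a long spell without calcium might dull them. Next comes 20 µM ABA for 45 minutes, diluted from the second bottle so that I change only one thing. Last, I give 100 mM CaCl₂ for five minutes, which tells me whether a silent partner has a functioning reporter.

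For each nucleus, I'll average the 30 baseline frames to get F₀ and compute y = (F − F₀)/F₀. I'll call anything that climbs and drops by at least 0.5 a peak, after checking that against camera noise. I'll also add up (y₁ + y₂)(t₂ − t₁)/2 across successive frames for the area, then compare partners on both measures.

This advice traces back to just one lab, so my first session goes to full-length runs from each bottle with a solvent-only switch. If nuclei flicker without calcium, I'll look for leftover buffer in the tubing or drifting focus. I also want to see wild-type cells answer ABA before I commit.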